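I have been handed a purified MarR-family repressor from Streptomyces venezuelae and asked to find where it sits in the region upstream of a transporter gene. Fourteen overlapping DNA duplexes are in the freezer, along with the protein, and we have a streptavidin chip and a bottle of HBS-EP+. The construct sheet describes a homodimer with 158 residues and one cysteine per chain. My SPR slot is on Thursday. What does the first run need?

That cysteine decides my buffer. Even without a partner inside its own dimer, it could bond to another dimer, and HBS-EP+ does nothing to prevent this. SPR reads mass, so linked dimers could give big signals on all fourteen duplexes and bury the operator. I'll put fresh 1 mM DTT in both running and dilution buffers from the start. If everything still binds, I'll pre-reduce the stock and repeat before touching concentration, salt or competitor. Evidence for this mechanism is thin, so I'll also compare reduced and untreated protein on a nonreducing gel.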